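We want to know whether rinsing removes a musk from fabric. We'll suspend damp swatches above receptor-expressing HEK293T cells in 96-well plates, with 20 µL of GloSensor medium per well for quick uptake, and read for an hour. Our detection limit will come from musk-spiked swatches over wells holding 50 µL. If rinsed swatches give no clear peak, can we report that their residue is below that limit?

You would be calibrating a living detector in one environment and using it in another. A detection limit transfers only if responsiveness does, and conditions chosen for rapid uptake needn't preserve it.

Your test wells look like the more sensitive ones, but their cells probably suffer from drying, osmotic stress or having less substrate. Residue detectable in the calibration wells could go unseen, making the rinse look better than it is.

So that claim wouldn't hold. Vapor responses shrink when the medium is thinned, to around a third at 20 µL compared with 50 µL, although the exact loss with swatches may differ. Run rinsed, spiked and unscented fabric together, all above 50 µL and clear of the liquid. Subtract the unscented trace, and derive your limit from that same plate.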